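How can a strong effect give a weak reading?

Ask a biochemist whether the enzyme Akt loosens a protein complex. If she isolates the complex in bulk, she sees nothing, because Akt holds very few copies and the rest swamp them. She has to isolate Akt and examine the copies attached to it.

Or ask a physiologist whether a thalamic neuron follows an alternating current applied to the cerebellum. It may fire faithfully at two opposite phases, yet the usual score averages these to nearly zero. A histogram reveals both peaks. In each case, things that differ were combined before anyone looked at them.

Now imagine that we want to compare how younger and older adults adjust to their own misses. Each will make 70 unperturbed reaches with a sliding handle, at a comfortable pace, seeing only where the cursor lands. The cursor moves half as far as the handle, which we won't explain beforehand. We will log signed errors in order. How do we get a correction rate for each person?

That log also holds two populations. First come reaches spent finding out the gain, and then come reaches that scatter around the target. We want the second, as the biochemist wanted the bound copies. The particular trouble here is that big initial undershoots control the regression and pull the rate down. If one age group starts further off, we could announce a correction deficit that it doesn't have.

No rescoring of opposite peaks is needed, since our populations are separated in time. We estimate from the steady state only. For each person, take a robust mean of the last ten errors, and widen the window backward, trial by trial, to the beginning. Settled trials tend to tighten the mean's 95% confidence interval, while learning trials loosen it, so keep the tightest. Check for flat errors near zero. Then robustly regress error change on error in that window, with an intercept, and compare the negated slopes between groups.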